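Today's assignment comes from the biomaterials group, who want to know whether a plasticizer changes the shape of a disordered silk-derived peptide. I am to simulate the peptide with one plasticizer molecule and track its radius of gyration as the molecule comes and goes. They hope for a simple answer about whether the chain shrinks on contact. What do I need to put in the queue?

I should add a matched peptide-only run and examine size together with helicity. In simulations of a disordered androgen receptor fragment, unbound frames are about 1 Å more expanded than the protein simulated alone, suggesting compaction, and an unchanged mean can hide extra compact helices. For silk, I can't assume the baselines either agree or differ. I'll queue both systems with the same protocol and length, compare bound, unbound and peptide-only sizes with blocking errors, and measure the bound compact helical population against the peptide-only map of size versus helicity.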